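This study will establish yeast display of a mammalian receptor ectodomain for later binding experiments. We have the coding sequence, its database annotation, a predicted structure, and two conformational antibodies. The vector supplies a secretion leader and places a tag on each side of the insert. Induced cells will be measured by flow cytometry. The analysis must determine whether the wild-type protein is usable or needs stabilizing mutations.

The usual first attempt is to clone the whole annotated extracellular region and interpret poor staining as an unstable fold. However, that region can include a short hydrophobic membrane-proximal stretch which, like a retained native signal peptide, can depress both tags and almost eliminate conformational binding.

Our primary comparison will therefore be between boundaries. We will omit the native signal peptide and build versions with and without hydrophobic residues outside the fold, cutting near exon junctions and preserving structural cysteines and epitopes. Each will undergo three independent inductions, with voltages set on a separate, well-displayed control.

Every geometric mean will be divided by the trimmed construct's value. Reductions in both tags will indicate poorer display, a greater antibody reduction will suggest poorer folding, and isolated C-terminal loss will suggest truncation. Heating cells for ten minutes at about 45 to 75 °C, then cooling and staining, will verify that binding requires folding.

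The best construct will advance, with mutagenesis considered only if its binding remains weak. Because the boundary evidence covers one protein, we will not presume rescue.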